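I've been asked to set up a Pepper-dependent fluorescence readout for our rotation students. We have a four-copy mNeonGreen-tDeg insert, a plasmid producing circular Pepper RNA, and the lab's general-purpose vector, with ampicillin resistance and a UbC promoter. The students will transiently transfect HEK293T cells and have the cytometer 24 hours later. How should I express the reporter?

The obvious worry is exonucleases chewing up the RNA, but a circle offers them no ends.

More interesting is that a stock vector would dictate how much of a regulated protein gets made. Too much protein can shrink a real difference, as when mice overproduce a weakened transcription factor and its defect is partly concealed. For that to bite here, production must be high enough for unbound reporter to accumulate. EFS does this in HEK293T cells, probably by outrunning degradation, leaving bright controls and about twofold activation.

Our vector uses UbC, though, and these are exactly the cells, reporter and timing for which UbC falls inside the useful window. I'll clone into it as usual. The students can transfect with and without Pepper and divide the two mean fluorescences, expecting nearly dark controls and about a tenfold increase.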